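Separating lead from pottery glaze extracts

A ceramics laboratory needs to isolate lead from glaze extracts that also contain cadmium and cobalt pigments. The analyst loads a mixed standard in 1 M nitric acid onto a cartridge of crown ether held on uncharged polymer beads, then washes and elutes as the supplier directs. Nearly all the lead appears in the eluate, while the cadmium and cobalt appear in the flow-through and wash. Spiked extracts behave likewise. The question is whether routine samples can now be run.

The sorbent is a neutral crown ether on uncharged beads, with no DNA. Good lead recovery can mislead on aptamer cartridges in dilute buffer, where the backbone and support retain divalent metals regardless of sequence. Those cartridges need a medium that suppresses this binding, such as magnesium chloride, and a comparison with control DNA. Here there is no phosphate backbone, and the competing metals have been measured leaving the cartridge. The separation can be taken at face value. Run the samples under the supplier's conditions, with the usual blanks and spikes.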